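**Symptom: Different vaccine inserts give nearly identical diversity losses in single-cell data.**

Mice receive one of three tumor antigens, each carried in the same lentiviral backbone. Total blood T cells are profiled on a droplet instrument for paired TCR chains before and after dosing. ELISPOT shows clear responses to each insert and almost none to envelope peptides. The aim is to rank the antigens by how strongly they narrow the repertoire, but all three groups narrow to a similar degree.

**Likely cause.** The shared vector preparation may drive most of the loss. Even without an insert, it can lower diversity by roughly an order of magnitude. Pairing the chains does not reveal what a cell recognizes, so these data pool all expansions just as bulk sequencing does. Quiet envelope wells offer little reassurance, since they test one cytokine and omit other particle proteins and producer-cell material.

**Essential fix.** Repeat with a sequenced empty-vector arm, using the same production process, dose, route and timing. Collect blood on both sides of each injection and subsample to equal numbers of T cells.

**Analysis.**

1. Let p be each clonotype's fraction of cells, and compute D = exp(−Σ p ln p). Compare per-mouse log10(D_after/D_before) against the empty arm, crediting an insert only with the excess. An insert with no excess may still be immunogenic.
2. Split clonotypes at 0.01%, 0.1% and 1%, and sum each class. The share above 1% may discriminate better than D, provided differences stand out from mouse-to-mouse scatter.
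3. Search for V/J preferences and shared receptors that recur with an insert but not in controls. Little sequence overlap is normal, even in inbred mice. Track clonotypes common to all baselines as a crude indicator of bystander effects.
4. Confirm leads by sequencing peptide–MHC multimer-sorted cells, which may reproduce only some trends.
5. Add whole vector preparation as a restimulation condition. This can expose missed anti-vector immunity but cannot substitute for the empty arm.

**If you cannot repeat.** Drop the ranking. Describe narrowing after immunization, state that insert and vector contributions are unresolved, and report ELISPOT on its own.

**Limits.** The expected magnitude rests on sparse data from one platform, so measure it in yours. Small arms can hide modest effects, and isolating handling and time requires a buffer-only arm.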